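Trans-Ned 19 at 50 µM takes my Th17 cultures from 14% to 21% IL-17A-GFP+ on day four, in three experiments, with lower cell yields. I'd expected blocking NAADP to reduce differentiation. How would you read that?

I'd first rule out fluorescence from the drug. Trans-Ned 19 can add GFP-channel signal even with the UV laser off, reproducibly pushing negative cells over a vehicle-set gate. How much is uncertain, so culture GFP-negative cells identically at every dose. Set each dose's gate on its own negative control, say at the 99.5th percentile. Until then, the rise is unresolved.

If it holds, consider enrichment through reduced growth or survival of the other cells. Multiply the GFP+ fraction by the live yield in each experiment. Going from 14% to 21% is a 1.5-fold rise, so if yield fell by a third, you have the same number of Th17 cells.

A real increase in differentiation is also plausible, particularly if absolute GFP+ numbers rose. NAADP contributes to early TCR calcium signals, and weaker TCR stimulation can slow division and sometimes favour Th17 differentiation, so partial inhibition could explain both observations. However, 50 µM is high enough that lysosomal or other off-target effects could contribute.

Next time, I'd run 0, 3, 10, 30 and 50 µM with matched DMSO, CellTrace Violet, a viability dye and counting beads. With dose-matched gates, more GFP+ cells within each division, with survival preserved, would support differentiation, while a rise that only accompanies cell loss would favour selection. Check every channel with treated, unlabelled, reporter-negative cells, and switch to a far-red division dye if the violet background rises.

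An anti-CD3 titration without drug would show whether weaker signalling reproduces the effect. Confirm any increase with RORγt staining and secreted IL-17A normalised to cell number. Before attributing it to NAADP, I'd want agreement from a second antagonist, such as BZ194, or deletion of HN1L/JPT2.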